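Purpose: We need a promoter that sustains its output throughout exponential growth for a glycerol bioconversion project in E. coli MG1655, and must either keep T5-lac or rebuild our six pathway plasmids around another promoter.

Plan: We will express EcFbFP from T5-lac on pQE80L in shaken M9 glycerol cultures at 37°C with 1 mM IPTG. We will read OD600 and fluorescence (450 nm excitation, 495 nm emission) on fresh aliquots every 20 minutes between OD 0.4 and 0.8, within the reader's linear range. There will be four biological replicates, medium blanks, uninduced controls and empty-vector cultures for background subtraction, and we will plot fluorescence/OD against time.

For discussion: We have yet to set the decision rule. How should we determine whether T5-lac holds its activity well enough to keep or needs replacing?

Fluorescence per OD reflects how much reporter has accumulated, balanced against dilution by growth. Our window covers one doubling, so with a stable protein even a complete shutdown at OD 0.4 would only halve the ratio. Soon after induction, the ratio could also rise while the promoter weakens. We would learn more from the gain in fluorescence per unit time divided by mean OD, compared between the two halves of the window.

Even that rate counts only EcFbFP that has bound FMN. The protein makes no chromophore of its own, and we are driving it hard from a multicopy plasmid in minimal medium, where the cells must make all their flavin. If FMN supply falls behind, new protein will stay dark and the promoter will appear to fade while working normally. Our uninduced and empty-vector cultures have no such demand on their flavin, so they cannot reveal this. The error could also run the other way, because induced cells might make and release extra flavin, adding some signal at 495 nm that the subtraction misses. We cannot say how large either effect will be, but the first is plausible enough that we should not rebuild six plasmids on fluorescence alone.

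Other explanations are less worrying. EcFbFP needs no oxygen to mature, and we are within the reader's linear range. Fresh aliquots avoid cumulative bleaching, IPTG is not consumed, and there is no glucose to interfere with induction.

Would measuring the protein itself settle it? A blot would reveal dark reporter, but it shows only what has been made and has survived. If the cells degrade this heavily expressed foreign protein, both the band and the fluorescence could fall while transcription carries on unchanged. Their agreement would then persuade us to discard a sound promoter. We need a readout that depends on neither the flavin loading nor the lifetime of EcFbFP.

We should therefore clone YFP behind T5-lac in the same vector and run four replicates alongside, with the same medium, induction and sampling. Our shaken cultures provide the oxygen it needs, and released flavin should contribute little at its wavelengths. Inducing several doublings ahead will keep the initial accumulation of reporter from masking a decline. One extra construct costs much less than six rebuilds.

If YFP per OD stays roughly level between OD 0.4 and 0.8, we keep T5-lac even if EcFbFP fades. We replace it only if both reporters show a substantial, reproducible decline during exponential growth.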